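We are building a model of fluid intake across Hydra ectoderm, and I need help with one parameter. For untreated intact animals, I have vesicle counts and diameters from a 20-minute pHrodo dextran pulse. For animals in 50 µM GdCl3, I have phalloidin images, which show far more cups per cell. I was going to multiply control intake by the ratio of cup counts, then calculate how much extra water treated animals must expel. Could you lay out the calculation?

A fixed image counts the cups present at one moment, which at steady state equals initiation rate times lifetime. Intake depends instead on initiation rate times the fraction that close, times vesicle volume. Your ratio would therefore turn any stalled cups into water that never entered. In intact Hydra, this treatment enriches cups without detectably increasing filled macropinosomes over a 20-minute pulse.

Estimate control intake as filled vesicles per cell times mean vesicle volume, divided by 20 minutes. This is approximate, since vesicles can shrink or fuse. Use the control vesicle yield provisionally for treated animals too, and assign no extra water load on the strength of cup counts.

Then measure treated vesicle counts and sizes directly, alongside controls, in at least three independent preparations. The current evidence is limited and allows a modest change. Include a pH-insensitive dextran, because poor acidification could hide vesicles from pHrodo. If cups and cargo still disagree, film both often enough to resolve a cup's roughly two-minute life, and score the fraction that leave a filled vesicle.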